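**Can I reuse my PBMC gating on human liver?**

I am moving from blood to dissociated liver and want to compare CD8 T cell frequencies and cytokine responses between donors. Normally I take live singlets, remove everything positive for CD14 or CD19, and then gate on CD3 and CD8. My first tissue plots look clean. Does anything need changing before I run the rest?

**Best answer**

Yes, take CD14 out of the exclusion gate and give it a separate colour. In liver, genuine CD8 T cells can display CD14 that they seem to pick up from myeloid neighbours. They may make up around a tenth of CD8 cells, and approach half in some donors. They also produce more cytokine than the rest, so your clean plots may be missing the best responders.

Block Fc receptors, then gate lymphocyte scatter, tight singlets, live cells, CD45-positive, CD19-negative, CD3-positive and CD8-positive events. Scatter and CD3 deal with the monocytes. Look at CD14 last, using a fluorescence-minus-one control, and check that positive events match other CD8 cells in size, CD45 and T-cell receptor staining, since doublets can imitate them.

Report all CD8 cells and each subset. If f is the CD14-positive fraction, and p and q are the responding proportions with and without CD14, your old gate understates the response by f(p − q).

Findings on abundance are mixed between labs, so check f in your own freshly stained samples.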